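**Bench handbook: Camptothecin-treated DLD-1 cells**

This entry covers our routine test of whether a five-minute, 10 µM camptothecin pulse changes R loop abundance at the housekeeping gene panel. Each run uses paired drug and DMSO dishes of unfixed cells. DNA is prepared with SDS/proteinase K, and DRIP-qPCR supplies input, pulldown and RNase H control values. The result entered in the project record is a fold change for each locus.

A dish lysed straight from the drug can read "no change" despite real induction. SDS leaves nicks wherever Top1 was trapped, apparently letting adjacent hybrids escape. DMSO dishes are largely spared, and RNase H controls give no warning.

1. **Aspirate and rinse with warm PBS.** Trapping reverses once camptothecin is gone.
2. **Incubate for 15 minutes in drug-free medium at 37°C.** This is the essential step, because Top1 must be active to seal its cuts.
3. **Match and record the interval for all dishes.** Hybrid levels can drift during it.
4. **Drain, add room-temperature lysis buffer, and scrape.** Most cuts should now be closed.
5. **Spike in a hybrid standard before pulldown.** Dividing locus percent input by the standard's corrects for pulldown efficiency. Then calculate drug over DMSO.
6. **On first use, also test immediate lysis and measure remaining Top1 complexes.** Evidence for this timing is narrow, so look for larger gains and near-baseline complexes after recovery.

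Omit the wait when fixing cells directly or measuring peak Top1 trapping.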